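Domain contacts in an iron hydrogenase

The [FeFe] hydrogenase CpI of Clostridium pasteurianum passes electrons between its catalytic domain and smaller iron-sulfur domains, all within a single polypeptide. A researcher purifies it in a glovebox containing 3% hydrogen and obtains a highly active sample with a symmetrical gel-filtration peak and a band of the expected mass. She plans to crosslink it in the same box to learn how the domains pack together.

Keep the enzyme anaerobic through crosslinking, as planned. Purifying in air is worth considering when the target is a separate, loosely bound subunit that disappears under hydrogen. E. coli formate hydrogenlyase sheds FdhF in this way while its hydrogenase remains active, possibly because reduction weakens their attraction. Here, every domain of interest belongs to one covalent chain, so none can wash away, and the full-length band shows that they are present. Air would only destroy the oxygen-sensitive active site. Crosslink the monomer peak in an amine-free buffer, quench the reaction, and identify the linked peptides.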